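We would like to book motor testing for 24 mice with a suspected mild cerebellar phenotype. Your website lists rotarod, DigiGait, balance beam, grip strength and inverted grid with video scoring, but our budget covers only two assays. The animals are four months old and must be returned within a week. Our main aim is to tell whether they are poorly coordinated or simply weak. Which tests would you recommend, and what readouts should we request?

We recommend the balance beam and grip strength. The beam is sensitive to mild cerebellar deficits, while grip strength measures force with little demand on balance. Both fit within a week, with two days to settle, two days of beam training, a test day and then grip testing.

For the beam, request hind foot slips per crossing as the primary readout, plus crossing time and falls. Ask for three filmed crossings on each of two widths, typically 12 and 6 mm, because a mild deficit may appear only on the narrower one. For grip, request forelimb and all-limb peak force, averaged over three to five pulls by one operator, with raw values and body weights.

More slips with normal grip would point to poor coordination, while low grip with few slips suggests weakness. If both are impaired, weakness could be contributing to the slips, so a cerebellar cause would need further evidence, such as histology.

Rotarod is worth substituting for the beam only if you need to match earlier rotarod data, and DigiGait if stride pattern is your main interest. Hang time on the inverted grid mixes strength with weight and motivation, so it would not separate your two possibilities as well. Video scoring can add hints of ataxia, since affected mice tend to pause more and release their hindlimbs less than healthy ones, but these scores are provisional, can also reflect fatigue or reduced exploration, and would need checking against the beam.

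Please include age- and sex-matched controls among the 24, ideally littermates, and send coded IDs so that testing is blind.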